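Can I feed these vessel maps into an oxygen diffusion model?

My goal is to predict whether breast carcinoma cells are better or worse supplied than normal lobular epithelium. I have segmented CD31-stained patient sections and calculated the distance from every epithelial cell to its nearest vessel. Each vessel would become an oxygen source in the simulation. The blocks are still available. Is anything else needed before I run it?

Rebuild the maps from sections costained for CD36 and CD31, making every validated vessel with either marker one source. Normal lobular capillaries can be mostly CD36-positive with neither CD31 nor von Willebrand factor detectable, whereas cancer vessels mainly show CD31 without CD36. Your maps could therefore stretch distances selectively in normal lobules and make them look falsely hypoxic.

Leave out adipocytes, and verify CD36-only structures through laminin sheaths, single-file red cells, and links to CD31-positive vessels. This pattern has mixed support across labs, so compare distances from both maps in a few blocks first.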